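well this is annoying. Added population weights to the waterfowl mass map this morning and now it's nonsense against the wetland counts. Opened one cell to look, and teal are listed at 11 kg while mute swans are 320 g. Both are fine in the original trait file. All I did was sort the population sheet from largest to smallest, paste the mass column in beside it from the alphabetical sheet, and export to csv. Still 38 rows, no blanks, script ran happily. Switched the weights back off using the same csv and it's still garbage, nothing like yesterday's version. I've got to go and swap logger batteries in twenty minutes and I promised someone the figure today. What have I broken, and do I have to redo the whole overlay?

You've scrambled the masses, and the overlay should be fine. The population sheet was sorted by abundance and the pasted column was alphabetical, so species got each other's masses. Turning the weights off didn't help because the wrong masses are saved in that csv.

This should fit into your twenty minutes:

1. Copy the population sheet and delete the pasted mass column.
2. Look up masses by name. With species in column A, and a sheet called Traits holding names in A and masses in B, use =VLOOKUP(A2,Traits!A:B,2,FALSE) and fill down. FALSE forces an exact match, and any #N/A probably means a spelling difference or stray space.
3. Check that all 38 have masses, with teal around 320 g and mute swan around 11 kg in a common unit, then export under a new name.
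4. Point the script at the new file and run it with weights off. You should get yesterday's map. If not, sort the whole table alphabetically and rerun, in case the script also matches by row position.
5. Turn the weights on and let it run while you swap batteries.

If only the weighted version still looks odd, send yesterday's figure, labelled as unweighted. Then check that each population is divided across its range, since using the full total in every cell overweights widespread species. Even that gives only a crude local density, so keep the weights only if they match the wetland counts better than equal weights do.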